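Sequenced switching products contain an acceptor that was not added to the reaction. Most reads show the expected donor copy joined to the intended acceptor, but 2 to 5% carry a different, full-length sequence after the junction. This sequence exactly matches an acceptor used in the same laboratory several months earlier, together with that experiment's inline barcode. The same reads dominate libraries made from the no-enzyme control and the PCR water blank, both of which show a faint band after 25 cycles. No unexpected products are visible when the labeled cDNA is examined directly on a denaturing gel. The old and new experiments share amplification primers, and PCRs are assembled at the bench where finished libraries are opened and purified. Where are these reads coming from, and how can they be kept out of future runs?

These reads are carryover from the old amplified library. Its barcode identifies the source, and the water blank shows that it enters at PCR, where the shared primers amplify it.

Assemble PCRs in a separate area with dedicated pipettes, coats and filter tips, and never bring finished libraries there. Replace the water, primers and polymerase mix, and clean surfaces with fresh 10% bleach followed by water. Run several blanks for 30 to 35 cycles before making more libraries.

If the old product persists, change the primer binding sites so it cannot amplify. Using dUTP and UNG with a uracil-tolerant polymerase protects against future carryover, but won't remove the existing contaminant.

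Your current data are probably usable after filtering out the old barcode. Give each new experiment its own barcode and keep sequencing the blanks.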